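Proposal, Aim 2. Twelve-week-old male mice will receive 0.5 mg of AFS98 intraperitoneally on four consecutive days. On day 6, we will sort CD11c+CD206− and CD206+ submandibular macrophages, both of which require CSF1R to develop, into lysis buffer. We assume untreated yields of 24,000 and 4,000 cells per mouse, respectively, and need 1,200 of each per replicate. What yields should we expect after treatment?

Review. The only guide to survival offered here is a developmental requirement, yet the experiment briefly deprives mature cells. What a population needs in order to arise can differ from what it needs to last a week. Two populations with the same requirement may therefore decline by very different amounts, and even swap ranks.

The CD11c+ yield will probably fall steeply. The CD206+ yield can't be forecast, because labs' results are mixed. These cells can be relatively spared at 0.75–1.4 mg in total intravenously, and markedly reduced at 3 mg intraperitoneally. Sex, timing and gating also differ, and no factor has been tested as the cause, so we can't interpolate to your 2 mg. Assuming equal loss might waste animals, while assuming sparing might leave you without CD206+ samples.

Please state that depletion may be unequal and that either subset could be limiting. Budget at first for 5% retention of both, labelled as an assumption. That gives 1,200 and 200 cells per mouse. With a 1.5-fold margin you need 1,800 cells, or nine mice per replicate. Should CD206+ retention prove to be 75%, that subset would yield 3,000, and the CD11c+ cells would set the requirement at two mice. Add a pilot with a few treated and isotype animals on this schedule, and finalize numbers from each subset's absolute count per gland.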